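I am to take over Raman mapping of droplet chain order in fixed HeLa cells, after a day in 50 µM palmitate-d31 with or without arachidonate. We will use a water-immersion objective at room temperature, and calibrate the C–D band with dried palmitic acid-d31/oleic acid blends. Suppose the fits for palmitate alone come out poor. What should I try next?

Before blaming noise, I should ask whether the shape I need is in my library at all. A series can vary convincingly with composition and never pass through the state of the specimen. In that case, longer exposures and finer steps only define the mismatch better.

Here the shape I need is the narrow, low-wavenumber band of an ordered droplet. Blends with plenty of palmitic acid can differ from place to place, probably through incomplete mixing. It would be tempting to retreat to the liquid, oleic-rich ones, but those would assign too much disorder to the palmitate-only droplets and shrink the contrast with arachidonate.

No tested ratio of these acids reproduces such droplets, so my next move is to change materials. Mixtures of the phospholipids DPPC-d62 and DOPC span almost everything seen in these cells, something I couldn't have guessed, given that droplets are mostly neutral lipid. I'll dry them from chloroform onto calcium fluoride at DOPC/DPPC-d62 ratios of 0–8, in half steps, and compare about ten positions on each. Then I'll overlay both treatments before refitting. Palmitate-only droplets should resemble nearly pure DPPC-d62, and those given arachidonate should sit further up the series.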